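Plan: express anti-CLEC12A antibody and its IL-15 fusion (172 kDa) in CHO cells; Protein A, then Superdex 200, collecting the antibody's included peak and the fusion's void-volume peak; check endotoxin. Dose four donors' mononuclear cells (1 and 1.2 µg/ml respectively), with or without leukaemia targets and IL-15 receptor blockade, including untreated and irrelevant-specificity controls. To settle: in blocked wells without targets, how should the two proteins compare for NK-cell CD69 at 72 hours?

The fusion preparation will probably give more CD69 than the antibody despite the blockade, because the fraction being collected is aggregate.

Superdex 200 resolves globular proteins up to roughly 600 kDa. A 172 kDa fusion should elute well within the included volume, slightly ahead of the antibody. Material in the void is many times larger. The doses are about equimolar on paper, at roughly 7 nM, but the comparison is really between monomeric antibody and clustered fusion.

Clustered Fc regions can cross-link CD16 on NK cells and induce CD69 without leukaemia targets or IL-15 signalling. They can also stimulate monocytes, whose cytokines add to NK activation. IL-15 receptor blockade stops neither route, and a clean endotoxin result excludes neither. The antibody may itself raise CD69 somewhat above untreated wells, since monocytes carry CLEC12A, so the size of the gap is hard to predict.

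Extra CD69 in these wells could therefore be mistaken for incomplete blockade or a new property of the fusion. The irrelevant control would reveal the aggregate effect only if it were similarly aggregated.

Change the purification before dosing. Collect the fusion's included peak and confirm monomer by analytical size exclusion, ideally with light scattering. If nearly everything runs in the void, revisit expression, the acid elution or the construct. With two monomeric proteins and effective blockade, CD69 should be similar.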